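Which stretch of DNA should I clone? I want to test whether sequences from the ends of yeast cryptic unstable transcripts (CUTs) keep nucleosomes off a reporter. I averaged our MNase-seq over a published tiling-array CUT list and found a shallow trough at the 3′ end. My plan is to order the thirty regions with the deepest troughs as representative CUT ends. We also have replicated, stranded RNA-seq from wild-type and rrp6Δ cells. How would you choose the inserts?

The usual approach is to trust the list and pick its strongest examples, but that can select the entries least likely to be CUTs. Stable transcripts tend to have nucleosome-depleted 3′ ends, so any listed by mistake could both create your trough and top your ranking.

Before ordering, check that each entry accumulates without Rrp6. Scale your RNA coverage per ten million mapped reads, average the replicates, and calculate (rrp6Δ + 1)/(wild type + 1) at each base on the transcript's strand. A sustained ratio of about two or more confirms an entry. Good coverage with no rise argues against it, while sparse coverage leaves it undecided.

Now replot occupancy for all, confirmed and unconfirmed entries in unscaled 500 bp windows around each end, alongside coding genes and stable noncoding RNAs. Repeat at nearby cutoffs.

If the trough lies mainly in the unconfirmed group, your constructs would test a feature you cannot assign to CUTs. If confirmed entries retain it, examine neighbouring genes and MNase bias. Either way, draw representative inserts from confirmed entries with independently mapped ends.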